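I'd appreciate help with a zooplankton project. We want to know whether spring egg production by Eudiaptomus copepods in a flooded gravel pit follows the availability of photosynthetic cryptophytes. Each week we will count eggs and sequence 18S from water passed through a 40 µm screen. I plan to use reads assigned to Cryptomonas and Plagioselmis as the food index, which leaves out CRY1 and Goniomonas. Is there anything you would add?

I would add a direct look at the food. Those genera can dominate cryptophyte reads in spring reservoir water where pigmented cryptophytes are rare. Alongside them are abundant cells that bind a cryptophyte probe but display no plastid, mostly outside CRY1 before the bloom. Some of the reads are perhaps theirs, so check what your index represents in the gravel pit.

Each week, put some of the same screened water into Lugol's solution and store it away from light. Settle it, count the cryptophytes containing plastids, and measure them. Cells per litre multiplied by mean cell volume gives their biovolume.

Select six to eight weeks, starting before the bloom and finishing after it. Calculate the cryptophyte share from cells and from your selected reads, using the same set of taxa below 40 µm. A mismatch would count against the index without identifying the reason.

If the two series track, keep reads for the relative share of this food, with occasional counts. Otherwise use counts throughout. To relate egg production to the amount available per litre, use biovolume.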